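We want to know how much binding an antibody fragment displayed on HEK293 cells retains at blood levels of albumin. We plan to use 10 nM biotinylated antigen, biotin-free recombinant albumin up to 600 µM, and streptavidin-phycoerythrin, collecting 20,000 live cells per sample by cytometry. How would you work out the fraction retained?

Stray biotin blocking the stain is the usual worry, but your albumin contains none. I would look harder at its quantity, since an overwhelming excess makes even weak side activities count. Chemists meet this when pyridine, intended as the solvent, attacks an activated sugar and consumes it.

With bacterial display, albumin at these levels can lift the signal from binding cells while non-binders remain at background. Nobody knows why, and in HEK293 cells it is only a suspicion. If it happens, comparing against buffer alone will overstate retention, however clean your negatives look.

Display an unrelated protein that recognises the same antigen and ignores albumin. Test both, plus negatives, at 0, 50, 200, 400 and 600 µM. Correct for background and display, then divide your fragment's fold change by the reference's. Treat that quotient as a rough, unvalidated estimate of retention, and check it against a second reference.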